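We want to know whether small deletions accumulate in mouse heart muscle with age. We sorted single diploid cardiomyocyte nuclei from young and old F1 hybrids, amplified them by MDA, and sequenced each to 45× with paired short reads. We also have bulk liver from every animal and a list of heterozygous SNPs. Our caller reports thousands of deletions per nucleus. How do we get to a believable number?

Most people would phase each breakpoint to a nearby SNP and demand that every read on that haplotype show the deletion. That removes chimeras, but also about 30% of true deletions, because mismapping and mis-clipping make occasional deletion reads look like reference.

Instead, relabel reads against a consensus of the clipped sequence and require two supporting reads. **Allow one non-supporting read on the deletion haplotype, and no supporting reads on the other.** Drop candidates with over 40% inverted supporting pairs, internal SNPs averaging over 10% minor allele fraction, or liver data that show the deletion or are uninformative.

The allowance admits extra artifacts, so calibrate each nucleus. Divide candidates with c supporting reads by positions with c phaseable reads to get T(c). Fit T(c) = k1 + k2·exp(−k3(c−2)) with nonnegative parameters. Take the lowest cutoff at which the exponential term, summed from there upward, is under 10% of summed T. Exclude nuclei with failed fits or no decay.

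Compare ages using k1 scaled to the genome, since raw counts cover only phaseable sites.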